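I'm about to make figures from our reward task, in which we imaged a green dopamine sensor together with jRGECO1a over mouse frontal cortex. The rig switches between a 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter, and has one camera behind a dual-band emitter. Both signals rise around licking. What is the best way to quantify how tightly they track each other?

Check your yellow light before quantifying anything. That LED also produces violet near 425 nm, which a 560/14 can transmit. It would excite the dopamine sensor, whose emission passes your dual-band filter and gets counted as calcium, potentially overstating the agreement.

Install a 450-nm longpass on the 565-nm source. How much leaks is uncertain, so compare 565-nm frames from a dopamine-sensor-only mouse before and after installation. If brightness falls beyond normal filter loss, reacquire the task data. Correlate or unmix the channels only once the red frames are clean.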